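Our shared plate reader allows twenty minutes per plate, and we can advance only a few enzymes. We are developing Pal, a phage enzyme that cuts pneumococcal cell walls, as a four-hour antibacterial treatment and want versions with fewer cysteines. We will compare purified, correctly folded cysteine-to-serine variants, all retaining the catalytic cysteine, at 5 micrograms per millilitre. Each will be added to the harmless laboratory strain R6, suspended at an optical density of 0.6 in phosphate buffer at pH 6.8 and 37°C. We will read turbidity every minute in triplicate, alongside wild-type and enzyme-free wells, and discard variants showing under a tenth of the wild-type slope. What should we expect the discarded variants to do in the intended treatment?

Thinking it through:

A low slope will tell you that a variant clears a dense suspension slowly, so it is worth checking how well that predicts killing over four hours.

Misfolding or loss of the catalytic cysteine would give you truly dead enzymes, but you have excluded both. A slow variant may therefore still cut the wall at a reduced rate. Spontaneous lysis of R6 could confuse the slopes, although your enzyme-free wells account for that, and triplicates should keep reading noise manageable.

The larger gap is time. Your treatment lasts twelve times as long as the screen. A stable variant working at five percent of the wild-type rate would do as much cutting in four hours as the wild type does in twelve minutes. Pal acts within minutes, so that could be ample. Slope is also not proportional to cutting, because a cell must accumulate damage before it bursts. A slower enzyme may spend your whole reading window in that lag and look almost inactive.

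The bacteria will differ too. Turbidity falls when cells burst and disperse, whereas a single unrepaired breach can be lethal. During treatment, growing pneumococci are expanding their walls under pressure, and their own autolysin, LytA, can finish what limited Pal damage starts. Enzyme-free wells cannot reveal that cooperation. Growth could outrun a very weak variant, but a tenth of the wild-type slope has no particular connection to that boundary. A tenfold gap in early clearing could thus shrink greatly by four hours.

I think there is a substantial risk that some discarded variants would kill well, possibly approaching wild type, although I cannot say which. Use the slopes to rank speed, but do not discard on them alone. Choose your few enzymes using four-hour viable counts on R6 at the intended dose and in treatment-like medium, including the slow variants alongside wild-type and untreated controls. That needs no extra time on the reader.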